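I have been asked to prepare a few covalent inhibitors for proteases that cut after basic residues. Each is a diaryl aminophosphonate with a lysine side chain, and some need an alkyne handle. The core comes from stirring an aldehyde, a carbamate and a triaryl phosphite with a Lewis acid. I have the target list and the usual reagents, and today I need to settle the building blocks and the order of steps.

My first decision is how to hide the side-chain nitrogen. With one Boc, aminopentanal closes onto itself. I am tempted to add another, but that leaves the condensation at 5% or less, perhaps because the Lewis acid strips one off. Phthalimide would commit me to hydrazine, which can cleave my aryl esters.

I will therefore use 5-azidopentanal, which should condense in about 60–70% yield even beside an alkyne. I can get it from 5-bromopentan-1-ol by azide displacement and Dess-Martin oxidation. I must wash out inorganic azide before it meets dichloromethane, acid or copper, work small behind a shield, and distil nothing containing azide.

Each phosphite needs its own conditions. Triphenyl phosphite gets copper(II) triflate in dichloromethane for 16 hours at room temperature, without reductants. The 4-acetamidophenyl reagent gets boron trifluoride etherate in acetonitrile. Any others I will screen.

To free the amine, I will use polymer-supported triphenylphosphine in THF for roughly 72 hours, with water for hydrolysis, and filter. Precedent is sparse, so I will take one compound all the way through first.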